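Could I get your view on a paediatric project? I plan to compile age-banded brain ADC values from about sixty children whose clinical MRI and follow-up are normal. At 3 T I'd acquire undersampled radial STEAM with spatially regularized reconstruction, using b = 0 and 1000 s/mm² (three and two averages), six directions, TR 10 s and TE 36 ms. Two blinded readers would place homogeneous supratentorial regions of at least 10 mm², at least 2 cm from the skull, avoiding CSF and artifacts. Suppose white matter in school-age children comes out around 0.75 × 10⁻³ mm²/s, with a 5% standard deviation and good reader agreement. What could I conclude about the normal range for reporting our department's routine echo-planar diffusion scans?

My first thought is that 0.75 × 10⁻³ mm²/s is plausible for school-age white matter, and a 5% standard deviation implies a 95% range of roughly 0.68 to 0.82. But I would be measuring that range with one sequence and applying it to another, so I need to ask whether they give the same number in the same child.

ADC in tissue depends on how it is acquired. A TE of 36 ms weights water compartments differently from the much longer TE of routine echo-planar imaging, and the diffusion time may differ even at the same nominal b-value. STEAM also has less signal, so noise or reconstruction bias in the b = 1000 images could shift ADC. Reader agreement cannot reveal any of this, since both readers measure the same maps.

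How much offset would matter? A shift of just 5%, or one standard deviation, would put roughly 17% of normal children beyond one limit instead of 2.5%, while making abnormalities in the opposite direction easier to miss. Differences of a few percent or more between such dissimilar methods are quite plausible, although I cannot predict the net direction. They would hardly affect recognition of an acute infarct, but would matter for the borderline values that a normal range is meant to settle.

I also wonder about the spread. Spatial regularization and selecting homogeneous regions can suppress variation, so routine measurements could scatter more widely even if the means matched. Sixty children divided among age bands would leave those limits uncertain too.

I would conclude that you have preliminary reference values for this radial STEAM protocol in the sampled regions, but no validated range for echo-planar reporting. I would derive that range from the children's routine echo-planar scans, or acquire both sequences in perhaps twenty to thirty children across the ages and establish bias and limits of agreement in matched regions before transferring it.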